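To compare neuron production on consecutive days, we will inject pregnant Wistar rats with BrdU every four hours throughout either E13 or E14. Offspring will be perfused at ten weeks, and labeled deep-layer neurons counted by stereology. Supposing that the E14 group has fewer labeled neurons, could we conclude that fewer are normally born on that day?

The comparison treats identical dosing as an identical burden at two developmental stages. When subjects are examined long after repeated treatment, unequal tolerance can leave one group represented by a few unusual survivors.

Here, a lower count might reflect which pups lived, if heavily labeled litters fared worst. That is only a suspicion in rats given BrdU. In ICR mice, however, EdU at 15 mg/kg every four hours permits about 60% survival at E10.5–E11.5 and almost none a day later, for unknown reasons.

Your conclusion therefore needs a schedule that both groups survive, even at some cost in coverage. Pilot each day separately, recording stillbirths, abandonment and numbers weaned alongside untreated litters. If either suffers heavy losses, try four injections six hours apart, which gives viable pups in those mice. Use the tolerated schedule for both days, and check its labeling against a single pulse at birth.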